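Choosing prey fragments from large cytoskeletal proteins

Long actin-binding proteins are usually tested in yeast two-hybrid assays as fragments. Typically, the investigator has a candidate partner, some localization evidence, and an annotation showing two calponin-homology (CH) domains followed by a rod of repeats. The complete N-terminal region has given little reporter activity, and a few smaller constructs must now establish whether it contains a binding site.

The tandem CH domains are the feature to notice, because such regions can mask their own binding sites. Cutting between domains protects folding, but also preserves any inhibitor within them, so an entire panel may be falsely negative. In β-spectrins, binding can remain feeble after CH1 is removed and become strong only when the first CH2 helix goes too.

One prey should therefore begin within the domain. Mark the helices from a structure or alignment, start just after the first helix of CH2, and continue through the linker and first repeat. A second prey restores only that helix, testing inhibition and accommodating partners that need the whole fold. A third covers either a shorter stretch across the junction or, if CH1 binding is plausible, the entire region.

Rank the preys across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Verify expression of weak preys, and assess stickiness with bait point mutants and equivalently truncated paralogues. Outside β-spectrins, the internal cut is only a hedge alongside intact domains. Cellular relevance always requires separate evidence.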